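With luminance-matched images and movies shown briefly after a brighter screen, pupil responses diverge by category about a third to half a second after onset. Pupils keep dilating to movies and photographs, but constrict to static motion illusions and then widen again. Discarding the first second as light reflex loses the early divergence and most of the dip. Category differences persist later, but recovery from constriction can then look like simple dilation. A whole-presentation mean separates the categories, but hides the dip by averaging it with the recovery.

The cause of the dip is unknown. Seeing motion may contribute, but the evidence is thin and concerns mean pupil size. The dip could instead be an ordinary constriction to the onset of strong contrast or fine detail, which matching mean luminance does not remove. Nor does divergence prove that the light reflex has ended.

Whatever the cause, a window cannot capture a transient outside it, and a mean can conceal one inside it. Plot full traces from onset and report prespecified early, late and whole-period scores. One workable recipe for two-second presentations is to subtract the mean diameter over the last 500 ms of fixation, average the whole presentation, and compare the slopes of straight lines fitted from 400 to 650 ms. A negative slope reveals constriction that the mean hides.

These timings apply to brief stimuli that are much darker than the preceding screen, and shouldn't be assumed elsewhere. Brighter onsets could bury the dip in a reflex constriction, and longer averages dilute it. Set your windows from pilot data.

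If your conclusion depends on the dip being perceptual, interleave non-illusory controls matched for luminance, contrast and spatial frequency, and collect motion ratings afterwards. Try the same elements reordered to cancel the illusion. If controls produce the same dip, attribute it to image properties. If they don't, and the dip tracks ratings within observers, a perceptual contribution is supported.

A late window is right when you care only about sustained effort or arousal after onset transients have settled, or when displays are identical at onset and the manipulation arrives unpredictably later. When conditions differ substantially in brightness, the light reflex confounds early differences, so don't score them as perception. Otherwise, examine the first second by default, since it costs almost nothing. If it shows no distinct effect and the scores agree, keep your usual window. If an early effect fades or reverses, report both phases.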